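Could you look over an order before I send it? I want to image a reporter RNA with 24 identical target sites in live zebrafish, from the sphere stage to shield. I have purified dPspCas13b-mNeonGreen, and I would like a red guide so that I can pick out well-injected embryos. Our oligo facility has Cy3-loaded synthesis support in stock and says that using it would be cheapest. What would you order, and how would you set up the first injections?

Decline the Cy3 support, because it puts the dye at the 3′ end. In your guide that is the direct repeat, which PspCas13b needs to recognize, and you could get red embryos with no RNA labeling at all.

Ask for an ordinary support, Cy3 added last at the 5′ spacer end, mild deprotection and HPLC purification. Specify a native repeat ending in a hydroxyl. That dye placement should also give you clearer spots than an undyed, unprotected guide. Three 2′-O-methyl phosphorothioate nucleotides at the same end are optional.

Combine roughly 5.6 µM protein with 8.4 µM guide, let them assemble, and include reporter plasmid at 50 ng/µL. Deliver about 1 nL into one-cell embryos. Adjust doses by contrast, remembering that surplus protein adds background.

Use red only to sort embryos. Judge success from green nuclear puncta, leaving out the big nucleolar clumps. These design rules rest on limited testing, so give siblings a plain guide or a non-targeting one, and check by single-molecule FISH that your spots contain reporter RNA.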